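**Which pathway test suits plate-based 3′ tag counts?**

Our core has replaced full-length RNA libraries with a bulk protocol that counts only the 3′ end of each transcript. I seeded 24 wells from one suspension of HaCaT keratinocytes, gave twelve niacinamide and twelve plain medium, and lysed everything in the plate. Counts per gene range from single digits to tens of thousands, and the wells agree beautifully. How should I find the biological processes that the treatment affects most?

**Best answer**

Look into that close agreement before choosing a test. With twelve wells per arm, gene-set enrichment analysis (GSEA) with sample permutation seems natural, but very similar replicates can make it report false hits.

Tag counts follow the same variance model as conventional RNA-seq, μ + αμ², where μ is the mean and α is the dispersion. When α is tiny, counting noise dominates over much of the range, so a given fold change earns a much higher signal-to-noise score in an abundant gene. Two or three responsive keratins could then carry an otherwise ordinary set. Scrambling the well labels wipes out those scores, leaving a null distribution that is too easy to beat.

Work through it in this order.

1. Give edgeR the unnormalized counts and estimate dispersions. Expect trouble at about 0.01 or below. Cell lines vary, so measure yours.
2. On median-of-ratios normalized counts, calculate (treated mean − control mean)/(treated SD + control SD) for each gene.
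3. Arrange the genes from lowest to highest mean count and make one boxplot of scores per 1,000 genes. A fan that keeps opening signals bias, while widening only below a few tens of counts is normal. This plot decides borderline dispersions.
4. If you see the fan, use GSEAPreranked, which permutes gene sets. Supply every expressed gene with its signed score, and set the enrichment statistic to "classic" so that extreme values get no extra weight. With a flat plot and dispersions mainly above 0.1, you can keep sample permutation.
5. See whether any hit rests on a few high-count leading-edge genes. Also try random sets of matching sizes, almost none of which should pass a false discovery rate of 0.05.

Random sets cannot expose the preranked test's own weakness, which is overstated significance for correlated genes. Neither approach is proven better overall, so put your main findings through a correlation-aware competitive test such as camera.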